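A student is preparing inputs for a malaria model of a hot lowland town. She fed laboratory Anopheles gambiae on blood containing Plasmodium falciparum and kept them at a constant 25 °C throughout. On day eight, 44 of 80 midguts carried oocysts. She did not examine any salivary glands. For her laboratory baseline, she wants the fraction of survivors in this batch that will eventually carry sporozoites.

A mosquito becomes gland-positive by first acquiring oocysts, with probability O, and then converting that infection into gland sporozoites, with conditional probability C. Once development finishes, the positive fraction is therefore O × C.

In this laboratory pairing, C falls steeply above 28 °C and possibly near the cold limit, making oocyst prevalence an overestimate. Her batch stayed at 25 °C, where C is close to one, so the product reduces to O. The usual reading holds, and she should report 44/80, or about 55%, with its binomial confidence interval.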